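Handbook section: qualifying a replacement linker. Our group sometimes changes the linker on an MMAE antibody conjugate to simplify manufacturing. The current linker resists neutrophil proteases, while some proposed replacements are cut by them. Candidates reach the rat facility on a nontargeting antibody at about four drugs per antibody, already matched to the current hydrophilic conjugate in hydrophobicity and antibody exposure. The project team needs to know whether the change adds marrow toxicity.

1. Give vehicle or either conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. Cleavage-related injury seems to accumulate, so one dose can pass a harmful replacement.
2. Count neutrophils and reticulocytes before the day 8 dose, and continue if they match. Early injury appears mainly to follow hydrophobicity.
3. Decide from counts on day 22 (predose) and day 29, confirmed by day 29 sternum and femur histology, because divergence is expected late.
4. Compare early and late differences yourself, since evidence for this schedule is thin.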